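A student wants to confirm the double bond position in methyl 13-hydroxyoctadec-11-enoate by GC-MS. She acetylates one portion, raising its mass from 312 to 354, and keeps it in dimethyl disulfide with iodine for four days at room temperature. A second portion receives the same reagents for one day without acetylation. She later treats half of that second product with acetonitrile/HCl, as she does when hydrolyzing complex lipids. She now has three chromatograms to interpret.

**Which mass should she seek first for the acetate?**

She should seek 342, or 354 minus 12. Methylthio replaces acetate, giving two isomeric allylic thioethers that a search for simple addition would miss. Tris(methylthio) products, at 436, are still minor.

**Does the free alcohol behave likewise?**

No, it chiefly forms the normal bis(methylthio) adduct, so she should seek 312 plus 94, or 406.

**What should she expect after the acid treatment?**

She should look for thioethers once more. Unlike adducts of isolated double bonds, this adduct does not survive acid hydrolysis.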